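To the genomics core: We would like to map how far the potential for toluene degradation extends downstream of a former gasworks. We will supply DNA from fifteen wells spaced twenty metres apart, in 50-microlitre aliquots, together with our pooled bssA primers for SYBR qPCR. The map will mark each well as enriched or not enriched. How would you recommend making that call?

Thank you for the details. Each call will rest on a summed signal from a mixture whose members may look alike. When different molecules are close in size, it is easy to attribute them all to the one being sought. Blots of the cell-death protein gasdermin D have this weakness: two fragments can nearly coincide, and measuring both overstates the one that matches the active form.

Your primer pool may amplify unrelated aquifer genes along with bssA. SYBR will register these too, so wells with little target could appear enriched and stretch your mapped zone too far. Our routine gel and Sanger service wouldn't settle this, because both can look correct when most distinct sequences in a product cannot be recognised as bssA.

We would therefore treat the counts as potentially inflated. Please send DNA from uncontaminated wells at the site, since their signal can exceed the detection limit. We will deep-sequence background, high and low products, including those at the apparent boundary, and search a general database. Mark a well as enriched only if it stays clearly above background when counts are provisionally scaled by their target read fractions. If those fractions are low, redesign the primers before drawing the map.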